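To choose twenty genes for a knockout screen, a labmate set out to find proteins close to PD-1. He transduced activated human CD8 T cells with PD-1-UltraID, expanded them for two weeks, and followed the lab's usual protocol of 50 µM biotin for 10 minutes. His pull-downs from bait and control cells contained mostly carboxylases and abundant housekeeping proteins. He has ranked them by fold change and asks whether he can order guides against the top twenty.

Repeat the labeling with 500 µM biotin for 16 hours before ordering any guides. Primary T cells that have been expanded may not label detectably under the brief cell-line protocol. Streptavidin still recovers naturally biotinylated enzymes and sticky proteins, so a ranking can be calculated even when it holds no information about PD-1. Knockouts chosen from it could waste the whole screen.

He should add aqueous biotin directly to complete medium at 37°C, with no depletion beforehand, as deprivation can itself stress T cells. Careful washing before lysis will keep the excess off the beads.

Since this recipe has not been widely tested, he should first blot small cultures given 50 or 500 µM for 2 or 16 hours. Untransduced cells and an inert fusion belong alongside, each also without added biotin. He can use the least intensive condition that produces clear, bait-specific labeling while leaving viability, CD69 and cytokines unchanged.

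The twenty genes should then come from hits that recur in independent runs in which known partners are also enriched.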